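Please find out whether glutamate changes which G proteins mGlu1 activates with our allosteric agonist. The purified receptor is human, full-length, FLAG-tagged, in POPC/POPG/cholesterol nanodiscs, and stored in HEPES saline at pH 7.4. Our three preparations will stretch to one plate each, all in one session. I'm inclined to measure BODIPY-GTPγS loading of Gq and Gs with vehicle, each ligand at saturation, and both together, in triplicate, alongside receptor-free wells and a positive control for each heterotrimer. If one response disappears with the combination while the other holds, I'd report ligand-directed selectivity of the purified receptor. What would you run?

If Gs loading vanished with both ligands while Gq held, would I have to conclude that the receptor had changed its preference? mGlu1 should couple much better to Gq, so Gs may start barely above background. If the combination simply lowered overall activity, Gs could drop below detection while Gq still reached the same plateau. That would give exactly my proposed result with no change in selectivity. I think glutamate is more likely to enhance the allosteric agonist than oppose it, but the same trap works in reverse, with Gs appearing while Gq is already at its ceiling.

Other explanations worry me less. Ligand fluorescence or direct action on a G protein should show in the matching receptor-free wells, and the positive controls will expose an inactive heterotrimer or poor probe binding by Gq. Purified nanodiscs have no machinery for desensitization or internalization, and both faces of the receptor are accessible. HEPES should hold the pH against the glutamate needed for saturation. One session limits how far I can generalize, but three preparations still test whether the effect belongs to a single batch.

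None of those controls shows how the two signals respond when there is simply less active receptor. With no material for a second attempt, that comparison has to be on these plates, and diluted wells cost very little protein.

I'll run the planned conditions, reading continuously so that I can compare background-subtracted initial rates. On each plate I'll also include the allosteric agonist alone at one third and one tenth of the receptor concentration, against both G proteins, which takes twelve wells and about a tenth more receptor. Plotting Gs rate against Gq rate will then trace what a plain change in activity looks like. I'll report ligand-directed selectivity only if the combination falls clearly off that curve in all three preparations, within the range where both rates still track receptor amount.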